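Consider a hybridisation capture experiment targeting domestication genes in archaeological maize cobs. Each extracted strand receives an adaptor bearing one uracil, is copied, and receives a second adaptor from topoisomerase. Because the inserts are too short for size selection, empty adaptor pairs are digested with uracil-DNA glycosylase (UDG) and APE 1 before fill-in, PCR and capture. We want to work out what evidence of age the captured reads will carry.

Start with the source of the signal. Cytosine deaminates to uracil, especially near fragment ends, and is read as thymine. Single-stranded libraries should therefore show C-to-T rising at both ends.

Next, a strand needs both adaptors to amplify. Topoisomerase joins the second adaptor to the original strand, whereas the copy is finished only at fill-in. During digestion, then, the only complete strand is the one holding the sample's uracils. Cutting it can remove that molecule from the library, and capture cannot retrieve it.

This argument predicts lost damage, but not its unexplained asymmetry: the 3′ rise can disappear while the 5′ rise, yield and mapping rate seem ordinary.

It follows that dimer control must leave uracil alone. Substitute a dSpacer, a stable abasic analogue, for the adaptor's uracil, drop UDG and APE 1, and copy and amplify with uracil-tolerant polymerases. Both signals survive and dimers remain suppressed, although less effectively when input is very low.

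The supporting evidence is narrow, so sequence a little pre-capture library and confirm both rises.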